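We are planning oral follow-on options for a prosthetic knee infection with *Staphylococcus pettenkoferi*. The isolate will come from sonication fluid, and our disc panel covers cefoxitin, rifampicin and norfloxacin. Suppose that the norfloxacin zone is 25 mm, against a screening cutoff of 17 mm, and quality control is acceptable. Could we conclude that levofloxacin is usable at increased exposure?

You would be reading one property from another through a rule made for a broad family. That works only while the case in hand has the family's usual proportions; otherwise the rule assigns it a familiar label that it hasn't earned. Polymer chemists see this when they infer the crystal form of poly(lactic acid) from its crystallisation temperature. Adding polyethylene glycol shifts the temperatures, so the pure polymer's rule names the wrong form.

In your case, the shifted quantity is the normal zone. A diameter of 25 mm sounds reassuring for a staphylococcus, but this species centres on about 36 mm. You might label a resistant isolate treatable and commit the patient to weeks of the wrong drug.

So you could not conclude that yet. Levofloxacin-resistant *S. pettenkoferi* can pass with zones of 22–25 mm, probably because of its large baseline. The evidence is thin, and a reduced zone does not prove resistance. Measure the levofloxacin minimum inhibitory concentration, which is worth doing for a bone infection whatever the zone. Report it as resistant above 1 mg/L. If you cannot get the test, write "not determined" and explain why.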